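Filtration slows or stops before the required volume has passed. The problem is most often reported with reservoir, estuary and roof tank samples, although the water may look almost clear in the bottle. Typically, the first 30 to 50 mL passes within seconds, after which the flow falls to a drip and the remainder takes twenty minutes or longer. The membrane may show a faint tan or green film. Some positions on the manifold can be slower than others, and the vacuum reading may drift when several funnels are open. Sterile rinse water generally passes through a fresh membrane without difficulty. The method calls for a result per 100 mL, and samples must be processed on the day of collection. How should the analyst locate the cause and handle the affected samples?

The likeliest cause is membrane blockage by fine clay, algae or organic colloids, which can be present in almost clear water. A fast start, a coloured film and normal flow with rinse water all support this. A vacuum leak or restricted manifold position may contribute.

To separate them, time 100 mL of sterile water through a fresh membrane at each position, then repeat with several open.

- If all run quickly, the sample is responsible. Divide the 100 mL among membranes, such as four 25 mL portions, shaking before each.
- If one position is slow, clean its support and valve and check its seal.
- If flow falls with several open, close empty positions and check the tubing, trap, pump and protective filter, which blocks when wet.

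Incubate each membrane separately and add the counts to give the result per 100 mL. Where high counts are expected, use smaller volumes and calculate from the volume filtered. If a filtration has already stalled, restart with smaller portions of the remaining sample. If less than 100 mL is examined, state the volume, so that no colonies from 50 mL is reported as fewer than 2 per 100 mL.

Avoid prefiltering or settling, which removes attached bacteria, and do not increase the vacuum. For persistently difficult sites, collect extra sample or use an approved MPN method, diluting saline water as instructed.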